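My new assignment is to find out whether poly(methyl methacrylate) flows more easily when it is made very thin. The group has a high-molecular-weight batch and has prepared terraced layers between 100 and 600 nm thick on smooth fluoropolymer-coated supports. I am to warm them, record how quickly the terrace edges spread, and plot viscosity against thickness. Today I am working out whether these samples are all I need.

Sliding at the wall could mimic easier flow, because it accelerates levelling by about 1 + 3b/h₀, with b the slip length and h₀ the mean thickness. Even in such gentle flow, polystyrene above roughly 100 kg/mol retains 300–350 nm on this coating. That scale comes from monomer size times monomers between entanglements, so I cannot count on tens of nanometres for long chains. My polymer needs its own calibration. I will co-anneal matching layers on bare silicon, fit their surface tension-to-viscosity ratio with b = 0, then fix it and fit b on the coating.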